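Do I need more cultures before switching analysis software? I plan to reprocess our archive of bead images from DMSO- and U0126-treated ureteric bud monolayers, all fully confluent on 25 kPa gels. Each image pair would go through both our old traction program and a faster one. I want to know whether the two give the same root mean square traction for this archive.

No, the archive is all you need, because both programs will analyze the same cells at the same moment.

Extra cultures matter when the aim is to say broadly that a drug raises or lowers traction. In a ureteric bud line on gels of that stiffness, U0126 puts traction below the control level at about 80% confluence and above it at 100%. Controls pull nearly three times as hard in the open state, while treated cells hold steady. A general statement about the drug therefore takes both groups at both coverages.

Your question is whether two calculations agree on fixed inputs. Whatever set the forces in a field, it set them identically for both programs.

Give each the same pixel size, gel modulus, Poisson's ratio and cell mask, with comparable smoothing. For every field, plot the difference between the two traction values against their mean, and look for an offset or a disagreement that grows with force. Choose your tolerance beforehand, and use the faster program for the archive if it meets it.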